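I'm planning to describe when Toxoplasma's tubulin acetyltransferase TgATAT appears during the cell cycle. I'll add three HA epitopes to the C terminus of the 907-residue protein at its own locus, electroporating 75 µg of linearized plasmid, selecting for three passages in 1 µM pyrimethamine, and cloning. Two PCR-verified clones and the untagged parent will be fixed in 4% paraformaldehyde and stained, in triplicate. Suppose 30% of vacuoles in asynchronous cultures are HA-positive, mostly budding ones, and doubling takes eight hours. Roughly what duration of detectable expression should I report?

In an asynchronous culture, the fraction of vacuoles showing a marker approximates the fraction of the cycle during which it is detectable, because parasites within a vacuole divide together. Tagging at the native locus keeps the gene under its own promoter.

Could the tag impair the enzyme? To alter this estimate, it would have to change when the protein is present or distort the cycle. Three HA epitopes are a small addition, you are measuring presence rather than activity, and eight hours is a normal doubling time, so that is unlikely to matter.

Report roughly 2.4 hours (0.30 × 8) of detectable expression per cycle, mainly during daughter budding.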